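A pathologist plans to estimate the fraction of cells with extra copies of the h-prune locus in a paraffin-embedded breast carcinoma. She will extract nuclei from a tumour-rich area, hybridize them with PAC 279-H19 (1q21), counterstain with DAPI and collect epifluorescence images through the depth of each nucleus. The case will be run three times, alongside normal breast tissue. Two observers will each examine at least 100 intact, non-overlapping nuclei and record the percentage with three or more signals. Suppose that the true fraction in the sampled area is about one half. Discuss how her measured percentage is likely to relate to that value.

The measured percentage depends on whether each scored nucleus retains all its copies and whether each copy gives one countable spot. In thin paraffin sections, slicing removes parts of nuclei and can cause a serious undercount. Here the nuclei are extracted, selected for intactness and imaged through their depth, so little signal should be lost to truncation or focus, provided extraction starts from the usual thick sections or cores.

Some copies may still fail to hybridize or may overlap. This matters most for cells with exactly three, where one missed spot changes the classification. At an illustrative detection efficiency of 95% per copy, about 86% of those cells would score positive, turning a true 50% into roughly 43%. Cells with four or more copies would almost all remain positive. Halving the estimate would require efficiency to fall to about 80% even in a purely three-copy population. That is poor for a large PAC probe and would usually show up as many one-signal nuclei in the normal tissue. Split signals from replicated loci and background spots act in the opposite direction, probably adding a few points, which the normal tissue also helps to gauge.

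Extraction also mixes tumour nuclei with stromal and inflammatory nuclei. These would dilute an estimate for tumour cells alone, but the stated fraction refers to the sampled area. A large bias would require strongly preferential recovery or scoring of one population, and nothing here suggests that.

Her measured percentage should therefore lie close to the true value, probably around 40–55%, with a slight tendency to read low. Counting 100 nuclei gives a sampling standard error of about five percentage points, which pooling the runs will reduce. The carcinoma should stand clearly above normal breast tissue, where only a few percent of nuclei are likely to show three or more signals.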